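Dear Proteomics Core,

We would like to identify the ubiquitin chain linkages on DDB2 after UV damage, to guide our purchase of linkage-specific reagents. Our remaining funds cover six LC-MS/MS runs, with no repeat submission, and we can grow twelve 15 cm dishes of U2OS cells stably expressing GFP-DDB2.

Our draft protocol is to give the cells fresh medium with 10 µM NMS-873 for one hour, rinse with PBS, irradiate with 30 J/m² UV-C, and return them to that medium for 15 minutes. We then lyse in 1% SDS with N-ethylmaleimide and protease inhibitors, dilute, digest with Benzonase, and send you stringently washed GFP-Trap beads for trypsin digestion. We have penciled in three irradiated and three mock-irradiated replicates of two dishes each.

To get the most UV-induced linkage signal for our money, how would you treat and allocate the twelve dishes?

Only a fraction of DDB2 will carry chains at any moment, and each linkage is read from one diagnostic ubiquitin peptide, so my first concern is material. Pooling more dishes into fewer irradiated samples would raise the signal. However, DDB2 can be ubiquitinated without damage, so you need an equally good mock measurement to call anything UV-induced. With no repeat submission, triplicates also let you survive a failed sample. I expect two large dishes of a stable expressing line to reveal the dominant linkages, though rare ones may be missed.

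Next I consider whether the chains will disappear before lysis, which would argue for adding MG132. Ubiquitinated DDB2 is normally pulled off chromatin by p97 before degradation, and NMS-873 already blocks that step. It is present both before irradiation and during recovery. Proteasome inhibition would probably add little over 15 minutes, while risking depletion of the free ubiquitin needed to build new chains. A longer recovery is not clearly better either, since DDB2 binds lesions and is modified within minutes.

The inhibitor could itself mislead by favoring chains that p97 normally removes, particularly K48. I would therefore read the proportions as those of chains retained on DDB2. That assumes the chains still form, however, and my objection to MG132 may apply to NMS-873 too. Many ubiquitinated proteins need p97 before their ubiquitin can be recycled. An hour of inhibition could therefore leave little free ubiquitin by the time UV arrives, so that DDB2 sits on the damage with few new chains. Giving the mocks the same drug would not recover that lost signal, and you could spend all six runs measuring background.

I would leave out both inhibitors and rely on the early harvest, SDS and N-ethylmaleimide to preserve the conjugates. This also avoids skewing the linkage proportions. Allocate the dishes as three irradiated and three mock replicates of two each, keeping 30 J/m² and the 15 minute recovery.

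Findings on this suppression are mixed, so check it first with a small pulldown and ubiquitin blot, comparing drug against vehicle with and without UV. Normalize to recovered DDB2, and reconsider pretreatment only if it gives a clearly stronger induced smear.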